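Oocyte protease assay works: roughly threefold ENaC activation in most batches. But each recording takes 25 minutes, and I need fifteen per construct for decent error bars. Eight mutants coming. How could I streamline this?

I'd move the protease step off the rig. Preincubate oocytes in protease or buffer alone, using your usual concentration and a time that reaches the plateau, then measure just the amiloride-sensitive current. That takes about three to five minutes per oocyte. Stagger the incubations to keep the timing constant, and use low-sodium solution to limit sodium loading.

You lose the pairing, so expression differences add scatter and you need two groups. Even so, fifteen treated and fifteen control oocytes take about two hours per construct, against more than six now. Try wild type first to confirm that you recover the threefold activation with acceptable scatter.

Then run two or three mutants alongside wild type each day, alternating groups and spreading each construct over at least three batches. Calculate the ratio of treated to control current within each batch. Use separate transfer pipettes, because protease carryover will activate the controls. Report absolute currents too, since an already active mutant can look protease-resistant.

Save full time courses for the interesting mutants, as an endpoint can miss slower activation. If expression is too variable for unpaired groups, measure each oocyte briefly, treat it in a numbered well while you record the next, and then impale it again. This restores pairing, at the cost of some leaky cells.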